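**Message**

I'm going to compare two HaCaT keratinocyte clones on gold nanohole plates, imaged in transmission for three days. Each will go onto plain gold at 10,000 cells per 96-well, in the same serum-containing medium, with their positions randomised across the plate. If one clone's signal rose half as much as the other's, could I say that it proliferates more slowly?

**Reply**

Many would suspect an edge effect, but randomising the positions protects you from that bias.

The difficulty is that you would be inferring numbers from a measurement of closeness. When a detector samples only a sliver above its surface, many poorly attached objects can give the same reading as a few well-spread ones. A clone that grips plain gold badly could thus seem to divide slowly, and with so few cells both traces may be patchy. You could claim only that less of that clone lies near the gold.

I'd improve contact before comparing them. On nanocups, Caco-2 can attach and signal better with a polyethyleneimine (PEI) film than with bare gold, poly-L-lysine or collagen IV, and they read stably at 20,000 cells but sparsely at 10,000. The picture from other labs is mixed, so check whether keratinocytes benefit.

Coat with 50 µL of 100 µg/mL PEI for two hours at 37°C, wash twice with sterile water because free PEI is toxic, and record a baseline in medium. Seed both clones at 20,000 on coated and bare wells, and count cells in parallel wells. A true proliferation difference should appear in the counts as well as the signal.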